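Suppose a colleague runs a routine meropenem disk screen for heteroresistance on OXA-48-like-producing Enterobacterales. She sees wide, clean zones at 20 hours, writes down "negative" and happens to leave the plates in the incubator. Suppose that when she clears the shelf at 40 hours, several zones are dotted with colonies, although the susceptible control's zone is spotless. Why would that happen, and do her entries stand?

Her entries were premature, because these organisms can take 40 hours to show colonies within a zone. The growth depends on beta-lactamase activity that avibactam inhibits. Whether it comes from rare resistant cells or from ordinary survivors regrowing after the enzyme depletes the meropenem is unsettled. Her spotless control argues against spontaneous drug decay alone, but leaves both explanations open.

In future she should measure diameters at the standard time, log clean overnight zones as undetermined, and reincubate them with the controls to 40 hours. Today she should change the dotted plates to presumptively positive.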